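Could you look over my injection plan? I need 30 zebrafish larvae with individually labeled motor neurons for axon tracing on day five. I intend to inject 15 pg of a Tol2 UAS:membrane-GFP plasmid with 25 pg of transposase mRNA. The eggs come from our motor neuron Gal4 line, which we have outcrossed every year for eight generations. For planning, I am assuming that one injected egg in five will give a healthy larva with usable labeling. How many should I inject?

Inject about 200. Thirty divided by 0.2 is 150, and the remainder covers a poor clutch or losses during mounting.

Gal4 would make me reconsider a design if a driver such as Gal4-VPR were being integrated and expressed throughout the embryo. That can kill nearly everything by day five, so extra injections achieve little. Your Gal4 comes from an established line restricted to motor neurons, and your plasmid encodes only a reporter. You can keep the driver and proceed normally.

1. Calibrate the drop size and inject at the one-cell stage, spreading the work over about three clutches.
2. Keep uninjected siblings so that you can distinguish poor eggs from injection damage.
3. Remove dead embryos daily, and screen for GFP on day two or three.
4. Select normally developing larvae whose labeled cells are far enough apart to trace, and image them on day five.

Make sure your one-in-five assumption allows for eggs that do not inherit the driver. After the first session, replace it with your observed fraction and inject more if needed.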